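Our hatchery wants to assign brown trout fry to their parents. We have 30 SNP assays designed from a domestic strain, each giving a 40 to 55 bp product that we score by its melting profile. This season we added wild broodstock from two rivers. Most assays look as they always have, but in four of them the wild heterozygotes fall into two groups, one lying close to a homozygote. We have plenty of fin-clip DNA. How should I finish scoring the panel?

The second heterozygote shape appears in fish from populations your primers were not designed for. Wild chromosomes may carry variants beneath those primers. Even a 5' mismatch, which still permits extension, can weaken initial annealing and leave that allele underrepresented. The curve then slides toward the homozygote of the well-matched allele. Assigning it to the nearest group could exclude a true parent.

I would proceed in this order.

1. Align whatever sequences exist for these rivers, and look for variants along the entire length of both primers. Line up spare markers with invariant sites.
2. Run each assay on about two dozen fish spanning both rivers and the domestic strain. View normalised and derivative plots.
3. Look for a single heterozygote shape and at most two homozygote curves, usually 0.6 to 2 °C apart. Homozygotes at A/T or G/C SNPs may coincide. Flag every extra heterozygote shape, starting with your four assays.
4. Rerun flagged fish to rule out loading errors, leaving them unscored if the shape persists.
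5. For each flagged assay, use outside primers to sequence roughly 500 bp centred on the SNP from an odd heterozygote, an ordinary heterozygote and a homozygote. Compare both binding sites with your oligos. This is the decisive step, and it needs the longer fragment because the primers overwrite those sites in the short one.
6. Retire any assay with a variable primer site. If you cannot spare the marker, type it by sequencing, or relocate the primer and validate afresh.
7. Confirm the remaining assays with replicates and sequence fish from each curve group. Include apparent homozygotes, because total loss of one allele leaves a normal-looking curve. Do this again whenever you add a river.

There is little direct evidence on 5' mismatches, and their impact probably varies with primer length, mismatch type and annealing temperature. Comparing sequenced genotypes with melt calls will show whether your fish are being misread.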